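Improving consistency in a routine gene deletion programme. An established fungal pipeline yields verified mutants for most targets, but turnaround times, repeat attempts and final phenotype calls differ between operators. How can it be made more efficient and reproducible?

Standardise the decision points first, since operators probably differ most in when they repeat, stop or call a phenotype. Review the last 30 to 50 targets for time and failures by stage and operator, then have everyone process the same two targets to separate technique from target difficulty.

Fix the worst stage with a shared protocol, common reagent batches and a positive transformation control. Set pass criteria covering both junctions, ORF absence and single integration. After two failures with working controls, switch design or use a conditional allele, since construct or locus problems recur with every repeat. Record these targets as "undetermined", without assuming essentiality, until a verified mutant or conditional test settles it.

Score phenotypes blind against preset thresholds, using two independent isolates and the parent at matched inoculum and age. Complement important or discordant results, and review first-attempt success, turnaround and scoring agreement monthly.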